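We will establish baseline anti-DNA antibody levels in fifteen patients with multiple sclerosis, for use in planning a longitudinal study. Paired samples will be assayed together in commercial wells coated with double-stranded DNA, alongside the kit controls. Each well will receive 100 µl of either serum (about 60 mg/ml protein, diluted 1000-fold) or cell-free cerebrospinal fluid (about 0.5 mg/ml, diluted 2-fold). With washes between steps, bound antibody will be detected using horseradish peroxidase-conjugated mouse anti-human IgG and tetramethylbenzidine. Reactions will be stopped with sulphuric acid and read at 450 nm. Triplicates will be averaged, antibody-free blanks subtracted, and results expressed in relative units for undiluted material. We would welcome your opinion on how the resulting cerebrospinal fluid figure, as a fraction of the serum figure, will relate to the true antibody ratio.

In this assay, immobilised DNA captures specific antibody, unbound protein is washed away, and the conjugate reports the IgG that remains. Within the working range, the signal therefore follows the anti-DNA antibody concentration in the well.

The very different dilutions might seem to make the fluids incomparable, but they actually bring them close together. Diluted serum contains about 0.06 mg/ml protein and diluted cerebrospinal fluid about 0.25 mg/ml. At typical IgG levels, both will hold roughly 10 to 30 µg/ml IgG. Neither protein load should appreciably obstruct binding to a precoated well, and nonspecific IgG background should be of similar size. The paired samples also share the same antigen, conjugate and development time.

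The calculated fraction should therefore approximate the true ratio of anti-DNA IgG, once readings within the assay's range are converted to units and multiplied by 1000 for serum and 2 for cerebrospinal fluid. If the corresponding wells read equally, for example, the ratio is 1:500. The design is suitable for establishing your baseline.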